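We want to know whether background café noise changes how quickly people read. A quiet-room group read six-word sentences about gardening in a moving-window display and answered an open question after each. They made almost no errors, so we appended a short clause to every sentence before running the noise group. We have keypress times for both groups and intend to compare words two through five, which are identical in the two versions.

Start with what produces a keypress time. Before uncovering anything, the reader sees a mask of the entire sentence, so material at the end can influence pace from the beginning. For a shared word, write

log(RT) = baseline + a × noise + b × length + participant + item + error.

Noise and length changed together, so subtracting the group means estimates a + b. Calling that difference a requires b = 0, which identical words do not guarantee.

Nor should you assume that a heavier memory load makes b positive. Expect shared words to be about 25% faster in longer sentences, even as recall worsens. If noise truly slowed reading by a fifth, the observed ratio would be 1.20 × 0.75 = 0.90, and noise would appear helpful.

The term b cancels when lengths match. Therefore, randomly assign new readers to quiet or noise, using the same sentences, trial count, fillers and questions. Estimate the change as 100 × (exp(a) − 1).

Do not substitute a fixed correction. The size is provisional, and the preview explanation is untested. Randomizing length too would let you measure b yourself.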